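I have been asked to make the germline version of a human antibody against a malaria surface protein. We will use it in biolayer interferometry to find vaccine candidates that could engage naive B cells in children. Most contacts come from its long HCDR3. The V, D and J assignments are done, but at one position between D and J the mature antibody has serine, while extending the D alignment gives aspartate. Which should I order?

Junctions like this arise when a developing B cell trims its gene segments and adds untemplated nucleotides. Alignment can at best tell me what happened once, in our donor. The children will make their own junctions, and their usual residue may be neither of my candidates. Keeping serine could also flatter a weak immunogen.

So I need deep heavy-chain repertoires from several people never exposed to malaria. After reverting clearly templated residues, I will search from the D motif through the anchored, J-encoded HCDR3 end, preserving spacing and making this position a wildcard. Mutated D positions can match either version, and the V-D junction stays free. I will start at our HCDR3 length and widen if matches are scarce.

Counting each clonotype once per donor, I will divide each amino acid's count by all matches and order the most frequent, even if it binds worse. It should recur across donors and survive dropping any one. Sparse counts or a near tie mean I label it uncertain. Any hits will still need testing against varied natural junctions.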